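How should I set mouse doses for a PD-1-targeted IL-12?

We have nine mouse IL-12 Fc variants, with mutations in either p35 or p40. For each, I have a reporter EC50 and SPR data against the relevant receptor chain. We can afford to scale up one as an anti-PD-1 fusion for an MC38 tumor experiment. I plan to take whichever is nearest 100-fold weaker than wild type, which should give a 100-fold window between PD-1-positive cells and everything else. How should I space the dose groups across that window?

Doses based on that calculation could span a window that does not exist. Fold attenuation does not predict how much activity an antibody restores.

IL-12 probably captures cells through p40 binding IL-12Rβ1, after which p35 recruits IL-12Rβ2 to signal. An antibody can replace lost capture. However, a p35 mutant can bind isolated IL-12Rβ2 poorly and still attach well to cells. It is already tethered, so anti-PD-1 adds little, and off-target cells may soak up your dose.

Before scaling up, do the following.

1. Measure binding to cells carrying both receptor chains. Titrate your variants and wild type, without the targeting antibody, from about 10 pM to 1 µM, adjusting until wild type saturates. Detect Fc by flow cytometry, subtract receptor-negative background, and confirm on activated T cells.
2. Keep variants that have lost most cell binding but still signal at high concentrations. This is the decisive choice, and your p40 variants are the likeliest candidates.
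3. Make small batches of matched anti-PD-1 and irrelevant-antibody fusions. Titrate them on reporters with and without PD-1, covering both wild-type and untargeted mutant potency. Rescue is EC50(control fusion) / EC50(targeted fusion).
4. Check that rescue vanishes without PD-1 and shrinks as you add free blocking antibody.
5. Mix dye-labeled PD-1-positive and unlabeled PD-1-knockout activated T cells equally. At 30 minutes, targeting should lift phospho-STAT4 above the control fusion only in labeled cells.
6. Count PD-1 and IL-12 receptors with calibration beads and saturating antibodies. Check that the reporter's ratio resembles that of tumor-infiltrating T cells.

The mechanism is inferred, and the evidence covers few designs, with failed rescue shown in reporters. Let binding set your shortlist and measured rescue pick the winner. Then plan dose groups from its targeted and untargeted curves, together with exposure and tolerability data.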